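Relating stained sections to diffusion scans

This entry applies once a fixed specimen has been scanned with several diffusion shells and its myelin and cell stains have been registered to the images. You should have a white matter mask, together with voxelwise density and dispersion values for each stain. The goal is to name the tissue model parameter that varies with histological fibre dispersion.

1. Correlate the metrics, because high dispersion often accompanies sparse myelin.
2. Calculate each shell's spherical mean and anisotropy. A slight mean shift is mainly what distinguishes axon loss from dispersion.
3. Always regress these on all centred metrics jointly, including an intercept. Otherwise density leaks into the dispersion slope, and extra-axonal replacement can win decisively.
4. Compare the adjusted slope with simulated parameter changes. Pure dispersion should preserve every mean.
5. Refit with dispersion only, because supporting evidence is narrow. A changed winner reveals shared variance in your specimen.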